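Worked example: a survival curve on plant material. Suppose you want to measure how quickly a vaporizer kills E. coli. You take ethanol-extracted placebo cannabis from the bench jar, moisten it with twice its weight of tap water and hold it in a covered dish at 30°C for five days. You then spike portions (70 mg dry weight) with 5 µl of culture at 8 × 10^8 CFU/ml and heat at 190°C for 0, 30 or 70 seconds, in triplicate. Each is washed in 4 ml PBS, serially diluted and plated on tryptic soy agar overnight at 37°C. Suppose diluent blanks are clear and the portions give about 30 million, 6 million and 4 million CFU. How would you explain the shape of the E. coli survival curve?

The obvious reading is a two-phase kill. Counts fall by 80% in the first 30 seconds and by only a third in the next 40, suggesting that most E. coli die quickly while a minority are sheltered inside damp plant material.

Before accepting that, compare the counts with what was added. The spike was 0.005 ml at 8 × 10^8 CFU/ml, or 4 million CFU. The unheated portions gave 30 million, more than seven times as many, and E. coli cannot multiply that much during a prompt wash and dilution. Even with perfect recovery of the spike, about 26 million CFU came from somewhere else.

The likely source is the plant material. Ethanol extraction does not leave it sterile after storage in a bench jar, tap water adds organisms of its own, and five damp days at 30°C let them multiply. Tryptic soy agar grows many of these alongside E. coli. The clear blanks show only that the diluent was clean.

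This background is large enough to produce the whole curve. The first drop, 24 million CFU, is six times the entire spike, so it must mostly represent the death of other organisms. The tail could well be heat-resistant Bacillus spores, although these counts cannot identify it. The final 4 million matches the spike only in number, and might include many E. coli or none.

What holds is that this is the survival curve of a mixed population, and it gives neither an E. coli kill rate nor evidence of a protected E. coli fraction. Repeat with sterilised material, moistened with sterile water just before spiking, and include unspiked portions at every time point. Alternatively, count a resistance-marked strain on selective agar, allowing heat-injured cells to recover first. Check that the unheated portions return roughly 4 million CFU before interpreting the shape.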